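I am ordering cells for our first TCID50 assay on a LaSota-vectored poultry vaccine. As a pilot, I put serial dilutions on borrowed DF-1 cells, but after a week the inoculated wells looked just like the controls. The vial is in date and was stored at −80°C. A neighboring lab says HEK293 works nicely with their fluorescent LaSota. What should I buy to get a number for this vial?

Accepted answer: Buy adherent Vero cells and serum-free VP-SFM. Chicken origin does not guarantee visible damage, so blank DF-1 plates cannot tell you the vial is dead. Your neighbors' success may not carry over either, because HEK293 can display a reporter clearly yet barely react to a vaccine construct, which understates its titer.

Inoculate Vero with 1 µg/mL TPCK-trypsin present, and mark wells positive when they develop aggregates or a torn monolayer that matched controls lack. Read at four and seven days. Experience across constructs is slim, so verify the cell and medium choice with your own vaccine.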